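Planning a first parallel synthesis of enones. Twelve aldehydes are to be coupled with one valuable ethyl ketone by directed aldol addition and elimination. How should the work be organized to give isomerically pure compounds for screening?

Establish the whole sequence on two representative aldehydes first, one aromatic and one aliphatic if you have both. Measure the aldol diastereomer ratio and the enone E/Z ratio, because syn and anti adducts may eliminate differently.

Then run batches of four at 0.05 to 0.1 mmol, reserving a third of the ketone for repeats. I would add ketone stock to 1.1 to 1.2 equivalents of LiTMP in THF at −78 °C, wait 30 to 60 minutes, add 1.5 equivalents of freshly purified aldehyde, and quench cold with acetic acid. If deprotonation is incomplete, use 2 equivalents of base and warm only to −50 °C for 20 minutes before recooling. With complex ethyl ketones, enolizing above about −30 °C can leave more Z in the final enone. The limit may differ for yours, so settle the temperature in the pilot runs. Enolize in separate vials on a staggered schedule, since dispensing one enolate solution risks warming it.

Take crude NMR spectra and recover unreacted ketone, then acetylate with acetic anhydride, pyridine and catalytic DMAP, and eliminate with 2 to 3 equivalents of DBU. Try a small portion first, so that troublesome adducts can still be separated. For poorly selective or base-sensitive partners, dicyclohexylboron chloride with triethylamine is a good anti-selective alternative.

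Purify every enone individually, with preparative HPLC in reserve, aiming for at least 95% purity and 98:2 E/Z. Assign geometry by NOE, since these trisubstituted alkenes have no diagnostic vicinal coupling across the double bond. Store them cold and dark, and recheck the DMSO stocks before screening. Any pure Z isomers are worth submitting too.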